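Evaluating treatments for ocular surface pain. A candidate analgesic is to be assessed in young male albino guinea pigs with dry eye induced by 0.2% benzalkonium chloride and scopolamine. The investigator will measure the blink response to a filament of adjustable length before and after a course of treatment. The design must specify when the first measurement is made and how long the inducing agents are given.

A result taken after a week or two could suggest that the model has failed, or that the cornea has lost its nerve supply for good. Either conclusion would be premature. Practical use of the regimen shows that corneas are swollen, sometimes ulcerated and nearly insensitive around day 10. Under the same dosing, swelling and ulcers mostly subside, and touch hypersensitivity is present from day 21 through day 35. The reason for the early numbness remains unsettled.

Arrange veterinary supervision and humane endpoints first, then induce without a break as welfare permits. Measure the baseline on day 21. Randomize when ulcers have largely healed and the animals respond to a longer, softer filament than saline controls. Treat from day 22 through day 35 while induction continues. This timetable serves well in practice, although it has not been tested against other start days or withdrawal of induction.

Sensitivity tends to go on rising, so include concurrent untreated model animals. Because injury also lowers sensitivity, credit the drug with relief only if the surface and nerves are no worse.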